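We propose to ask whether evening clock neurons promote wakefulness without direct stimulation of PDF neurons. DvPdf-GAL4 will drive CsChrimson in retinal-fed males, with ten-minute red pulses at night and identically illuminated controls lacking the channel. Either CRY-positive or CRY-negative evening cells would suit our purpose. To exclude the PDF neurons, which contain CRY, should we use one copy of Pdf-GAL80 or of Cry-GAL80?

Red light might itself wake flies, but the illuminated controls account for that.

My concern is that both options assume a tool covers everything bearing its name. Coverage often differs among subtypes, and the overlooked ones get misclassified. Small tracer injections in developing mouse cortex skip the earliest-born neurons, which are then placed in the wrong class by default. Here, unrepressed PDF neurons would be stimulated, and any waking they caused would be ascribed to evening cells.

Choose Pdf-GAL80, which blocks this driver in PDF neurons. Subtraction cannot be read from native protein: one Cry-GAL80 copy spares the PDF-positive small ventrolateral neurons despite their CRY, while removing two evening cells you could have used. Document the final genotype with a fluorescent label and PDF staining, including dorsal projections, beside siblings lacking GAL80.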